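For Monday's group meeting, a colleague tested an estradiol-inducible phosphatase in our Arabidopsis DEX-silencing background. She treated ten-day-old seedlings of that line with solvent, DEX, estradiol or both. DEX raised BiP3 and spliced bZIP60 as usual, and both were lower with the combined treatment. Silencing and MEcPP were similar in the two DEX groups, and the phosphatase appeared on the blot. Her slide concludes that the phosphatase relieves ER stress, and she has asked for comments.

The slide is premature. Estradiol can produce this marker pattern in seedlings that have no XVE construct, leaving silencing and MEcPP untouched, so her checks cannot exclude it. How widely that happens is uncertain, which is why the parent given both inducers deserved a place before the unstressed groups.

She should rerun both lines together on DEX, each with and without estradiol. Using Ct(reference) − Ct(marker), she should subtract the parent's estradiol response from the phosphatase line's and report that interaction with a confidence interval. Only an additional drop in the phosphatase line would support her claim.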